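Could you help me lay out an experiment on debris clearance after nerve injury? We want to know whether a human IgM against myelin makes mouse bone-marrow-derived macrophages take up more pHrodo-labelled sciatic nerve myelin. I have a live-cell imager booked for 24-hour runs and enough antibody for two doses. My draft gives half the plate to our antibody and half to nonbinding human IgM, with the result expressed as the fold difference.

Every well in your draft contains IgM, so nothing shows what the macrophages do without it. In BV-2 cells and primary rat microglia given labelled rat myelin in low serum, ChromPure Human IgM can lower the 24-hour signal below vehicle. That is a reason to check your own cells and control, since a lowered reference would inflate a real effect or create a false one.

1. Divide every plate among vehicle (V), control IgM (C) and test antibody (T), all with cells and myelin. This is the change that matters most.
2. Use the same buffer throughout, and give both IgMs at the same doses, such as 20 and 80 µg/mL.
3. Keep complement available, for example with 0.5% serum that has not been heat-inactivated.
4. Image every two hours for 24 hours. Subtract background, calculate each well's area under the curve, and average the replicate wells.
5. Perform at least three independent experiments, calculating T/V, T/C and C/V for each dose within each one.
6. For each ratio, average the logarithms across experiments, construct a t-based confidence interval, and transform back.
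7. Read T/V for stimulation. An interval wholly above 1 supports increased uptake, and calling that increase specific requires the same of T/C.
8. Read C/V to see whether the control is inert. Near 1, your original fold difference gives about the right answer. If it departs from 1, try exchanging the control into preservative-free buffer, then try a second nonbinding IgM. Neither is certain to remove suppression, so retain the vehicle wells.

Present all three ratios, and take the antibody forward as a specific stimulator only if it exceeds both vehicle and control IgM.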